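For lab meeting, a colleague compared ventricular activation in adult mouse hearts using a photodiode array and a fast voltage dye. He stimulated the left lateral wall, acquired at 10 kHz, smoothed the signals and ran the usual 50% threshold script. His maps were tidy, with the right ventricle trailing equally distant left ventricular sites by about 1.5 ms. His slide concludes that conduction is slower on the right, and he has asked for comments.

Most people would first check that the lag repeats across beats. That cannot settle this, because a timing bias repeats too. Over the thin right wall, a slow second phase, probably septal fluorescence, often adds height to the upstroke. The 50% crossing can then fall about 2 ms late, enough to explain his entire finding.

He should return to barely filtered signals and map which rise uniformly, which have a slow foot and which finish slowly. Overlap between slow finishes and late activation is the warning sign. Next, he should time every channel by its largest Savitzky–Golay derivative, choosing the narrowest stable window and verifying that it picks the first rapid rise. He can then map threshold time minus derivative time and repeat the comparison.

About half the bias may survive, although that estimate is weakly supported and may vary between rigs. He can check his own against the steepest downstrokes of simultaneous unipolar electrograms. Until then, the slide should show both timings and drop the conduction claim if those upstrokes have two phases.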